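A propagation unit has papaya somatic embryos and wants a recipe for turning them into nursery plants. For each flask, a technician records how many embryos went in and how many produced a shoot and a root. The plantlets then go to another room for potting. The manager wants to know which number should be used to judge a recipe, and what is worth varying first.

An established plant has passed two hurdles. Of N embryos, a fraction c become plantlets, and a fraction s of those survive hardening. The number of plants is therefore N × c × s, and a target of T plants requires T/(c × s) embryos.

Flask counts measure only c. Yet s depends on the roots built in the flask, and a feeble root is counted just like a sturdy one. Anything that alters root quality can thus change the yield largely unnoticed.

In black pepper, the conversion sugar does exactly this. Sucrose converts most embryos, but roughly half the plantlets later die, even with a charcoal rooting passage. Glucose builds thick taproots and brings both fractions close to one with direct potting, roughly doubling the product.

It follows that sugar should be chosen separately for each stage and judged after hardening. The pepper procedure provides the pattern:

1. Multiply in darkness on hormone-free Schenk and Hildebrandt (SH) medium with 10 g/L sucrose, since 3% glucose suppresses multiplication.
2. Convert in full-strength, hormone-free liquid SH with 30 g/L glucose alone, adjusted to pH 5.8 and autoclaved at 121°C for 15 minutes.
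3. Shake about 50 mg of torpedo to cotyledonary embryos in 50 mL per 250 mL flask, at 25°C under 16-hour days. Renew the medium on day 15.
4. Around day 30, pot well-rooted green plantlets in equal parts sand and potting soil. Reserve solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal for poor rooters.
5. Harden under moistened clear bags for 15 days at the same temperature and day length, with 70% room humidity.

This rests on limited pepper evidence, and some species favor sucrose or maltose. For papaya, retain your usual basal medium and run at least three flasks per sugar. Grade root thickness, branching and glassiness, harden every group, and select the largest c × s.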